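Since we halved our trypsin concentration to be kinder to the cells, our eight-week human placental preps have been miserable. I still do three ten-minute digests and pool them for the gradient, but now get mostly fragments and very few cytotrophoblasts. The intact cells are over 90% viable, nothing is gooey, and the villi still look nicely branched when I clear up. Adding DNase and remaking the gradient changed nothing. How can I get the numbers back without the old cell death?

My best bet is that you're underdigesting and throwing the cytotrophoblasts away with the villi. Early digests mainly strip off syncytium, which gives you fragments, and the cytotrophoblasts underneath come away later. With half the trypsin, you probably stop before most of them release.

Keep the lower concentration and add about five more ten-minute rounds with fresh, prewarmed enzyme. Collect each supernatant straight into about 10% serum, spin, and hold the cells in cold medium so they don't sit in trypsin. Swirl the settled villi firmly in buffer between rounds and collect that too, since loosened cells get trapped among the branches.

For one prep, examine each fraction before pooling. If round, intact cells pick up from round four onwards, you have your answer. Late rounds can be the richest and purest in early rhesus placenta, but human timing may differ. After the gradient and overnight plating, co-stain each fraction and count cells positive for cytokeratin 7 and negative for vimentin, since early fractions may contain cells with both. Leave out fractions that are mostly debris, and stop when yield or viability falls or vimentin-only stromal cells rise.

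If the extra rounds release little, check that the digest itself reaches 37°C and try fresh trypsin, as you now have less activity to spare. Then try lengthening the later rounds to 30 minutes with gentle agitation. Failing that, go to three quarters of your original concentration, or full strength for five to seven minutes per round, quenching promptly. Compare conditions on portions of the same placenta so donor variation doesn't mislead you.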